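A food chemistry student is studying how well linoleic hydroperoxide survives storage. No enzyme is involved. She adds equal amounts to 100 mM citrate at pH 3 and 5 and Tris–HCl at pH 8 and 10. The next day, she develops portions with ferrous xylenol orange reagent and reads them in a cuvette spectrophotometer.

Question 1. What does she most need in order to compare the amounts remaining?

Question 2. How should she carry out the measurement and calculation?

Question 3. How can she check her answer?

Answer 1. She must make a separate standard curve in each of the four solutions, using the same buffer batches and concentrations as for storage. The reagent's response depends on the buffer and pH of the sample, even though every final mixture is strongly acidic. Tris at pH 10 can yield around twice as much signal as Tris at pH 8. With one curve, a pH 10 sample that had lost half its hydroperoxide could therefore appear intact.

Answer 2. She should prepare fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Phosphate must be avoided because it binds iron. Just before use, she should make a blank and linoleic hydroperoxide standards in each buffer.

She then mixes one volume of standard, sample or blank with five volumes of reagent, such as 200 µL with 1,000 µL, and reads at 570 nm after 15 minutes at room temperature. She fits only the straight portion of each curve, which should extend to roughly 100 µM in cumene hydroperoxide equivalents. For dilute samples, using 110 mM acid throughout gives several times the sensitivity, but linearity ends near 20–35 µM and four curves are still needed.

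The remaining concentration is (sample absorbance − matching blank absorbance) / matching slope. Dividing by the starting concentration gives the surviving fraction. If she uses cumene standards routinely, she should measure both compounds together under her conditions and multiply her results by (cumene slope / linoleic hydroperoxide slope).

Answer 3. She should add a known amount of linoleic hydroperoxide to each buffer and confirm that it reads correctly straight away. This matters because the buffer effect is documented only for cumene hydroperoxide, and its cause is unsettled. In ultraviolet-transparent buffers, she can also measure at 234 nm with ε = 25,000 M⁻¹ cm⁻¹, although agreement between the methods is established only at pH 6. Extra replicates would merely repeat any calibration error.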